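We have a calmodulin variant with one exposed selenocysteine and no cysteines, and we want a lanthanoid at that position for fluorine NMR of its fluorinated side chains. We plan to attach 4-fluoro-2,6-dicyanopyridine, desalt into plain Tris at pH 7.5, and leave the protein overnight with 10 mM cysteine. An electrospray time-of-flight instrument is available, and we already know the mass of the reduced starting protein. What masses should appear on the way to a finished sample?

The masses follow from three successive reactions. Attaching dicyanopyridine adds 127 Da and supplies two nitriles. Each nitrile can then take up cysteine (121 Da) and release ammonia (17 Da). After n condensations, the gain is therefore

Δm = 127 + 104n Da.

The binding site needs n = 2, so the target is +335 Da, while +127 and +231 Da are unfinished. Penicillamine contributes 132 Da each time and finishes at +391 Da.

Where the protein stops depends on both salt and aminothiol concentration. These condensations are much slower than related cyanopyridine ligations suggest. Your plan is likely to leave n at zero, and adding salt alone would bring it only to about one, because below 100 mM aminothiol the second nitrile tends to remain. Reaching two promptly calls for salt and concentrated aminothiol together, which gives this procedure.

1. Treat 50 µM reduced protein with 250 µM reagent at pH 7.5 and 25 °C. Selenocysteine needs ten minutes and tolerates 1 mM DTT.
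2. Exchange into 50 mM Tris-HCl, pH 7.5, containing 300 mM NaCl.
3. Incubate 50 µM protein with **0.5 M cysteine and 300 mM NaCl** in 50 mM Tris-HCl for 30 minutes at 25 °C. Include 10 mM TCEP to prevent cystine precipitation, and have the mixture adjusted to pH 7.5.
4. Confirm +335 Da, and only then transfer to low-salt NMR buffer.
5. Measure concentration at 280 nm, adding 6850 M⁻¹ cm⁻¹ to the protein's extinction coefficient.
6. Add about 0.6 lanthanoid ions per tag, since much more can broaden signals and precipitate protein.

Salt may act by screening charge repulsion, but that is untested, and the size of its effect may differ between proteins. If yours needs gentler treatment, follow n over time at several salt and cysteine concentrations.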